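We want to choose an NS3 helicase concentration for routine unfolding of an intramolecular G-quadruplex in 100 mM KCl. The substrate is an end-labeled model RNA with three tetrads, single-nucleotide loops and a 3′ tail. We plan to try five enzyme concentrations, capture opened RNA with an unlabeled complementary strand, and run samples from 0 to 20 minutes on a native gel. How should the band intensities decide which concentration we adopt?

Start with where the label can be. Such an RNA folds both as a single strand and as an intermolecular quadruplex of several strands. Either gives the same duplex once opened and trapped, so the calculation has to keep track of the source.

1. Assign the bands, with protein-free folded RNA and a duplex marker as references. Let I be the intramolecular signal, D the duplex, M the slow intermolecular material and U any other RNA.
2. For each lane, calculate T = I + D + M + U. Leaving out M would inflate the duplex fraction.
3. Divide each signal by T, so that i + d + m + u = 1. Do this from time zero at every NS3 concentration and for trap alone.
4. Subtract the balance at time zero from that at time t and rearrange: d(t) − d(0) = [i(0) − i(t)] + [m(0) − m(t)] + [u(0) − u(t)].
5. Only the first bracket measures net intramolecular unfolding. Call it L, and compare L at each concentration with L for trap alone. If duplex gain reproducibly exceeds L, another species is contributing.

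With NS3 and this short-loop design in potassium, substantial duplex accumulates as the intermolecular band declines, while L stays indistinguishable from zero. Choosing by duplex yield would therefore optimize the reaction for the wrong substrate. Subtracting trap-only duplex does not remove the second bracket, because NS3 disrupts more intermolecular material than the trap does.

Is this sure to deliver a working concentration? You can rely on the accounting to show whether the intramolecular form suffers a measurable net loss. It cannot promise that any concentration will cause one, and opening followed by refolding before capture would go unseen. Choose among concentrations at which L reproducibly exceeds the trap-only value. If there are none, record "no detectable net intramolecular unfolding" and adopt none of them for this purpose.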